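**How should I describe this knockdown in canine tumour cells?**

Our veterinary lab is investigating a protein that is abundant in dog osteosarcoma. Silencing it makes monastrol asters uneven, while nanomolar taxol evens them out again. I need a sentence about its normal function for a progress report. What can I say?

**Top answer**

The usual first attempt is "it restrains microtubule growth", but silencing an assembly promoter can produce that same picture, taxol response included. Write "it influences spindle microtubule dynamics, in a direction still to be established".

To go further, time spindle rebuilding after cold treatment and assay tubulin assembly with purified protein. Sluggish rebuilding without it and extra polymer with it indicate promotion, while the opposite pair indicates restraint.

This caveat rests on little evidence, with mixed results across groups, so use those experiments to see whether it holds in dog cells.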